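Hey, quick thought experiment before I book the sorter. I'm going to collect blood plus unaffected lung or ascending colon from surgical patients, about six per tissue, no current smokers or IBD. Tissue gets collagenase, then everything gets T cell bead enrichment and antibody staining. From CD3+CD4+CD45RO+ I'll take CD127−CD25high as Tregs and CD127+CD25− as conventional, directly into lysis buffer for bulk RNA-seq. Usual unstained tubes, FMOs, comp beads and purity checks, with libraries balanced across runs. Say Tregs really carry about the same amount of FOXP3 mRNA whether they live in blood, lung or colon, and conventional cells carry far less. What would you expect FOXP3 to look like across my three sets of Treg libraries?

I'd start with what the readout measures: FOXP3's share of the RNA from whatever lands in the gate. The gate sees CD25 and CD127, so I have to ask what else could look like a Treg. Activated conventional cells can raise CD25 and lose CD127, and tissue holds more of them than blood. If they made up most of your tissue sort, FOXP3 would fall towards conventional levels, even allowing for the modest amount that activated human T cells express.

How much contamination would that take? Roughly half the RNA would have to come from impostors to give a twofold drop, while 10 to 20% would cost only about 0.15 to 0.3 log2 units. In unaffected tissue, without smoking or IBD, most resident conventional cells are CD25 low or intermediate, and the CD25high CD127-negative population is predominantly Tregs. I'd expect slight dilution at most. A purity re-run only confirms the surface phenotype, so intracellular FOXP3 staining on a spare aliquot would be the direct way to measure it.

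I also wonder about collagenase, since only the tissue sees it. Warm digestion induces stress transcripts, but a typical digest is short compared with the many hours conventional cells need to become CD25high. Those transcripts would also have to take over about half the library to halve FOXP3's share, which is implausible. Some enzyme preparations trim surface markers, but that would mainly cost you yield and should show on the plots.

So I'd expect FOXP3 to be high and broadly similar in blood, lung and colon Treg libraries, probably within about twofold with ordinary donor scatter, and far above the matched conventional cells in each. It should stand out as a shared Treg gene, with little difference between tissues. I'd book the sorter.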